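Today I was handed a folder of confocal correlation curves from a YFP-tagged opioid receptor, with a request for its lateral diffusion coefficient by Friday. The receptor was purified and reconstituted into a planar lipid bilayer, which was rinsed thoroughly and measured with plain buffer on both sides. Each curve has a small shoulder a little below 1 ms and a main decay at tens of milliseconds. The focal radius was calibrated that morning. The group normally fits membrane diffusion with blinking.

A rushed fit could mislabel intracellular receptor as blinking if these were cells, where the focus reaches into cytoplasm and catches tagged protein moving on internal membranes. There I would add fast 3D diffusion and check whether a wider pinhole lengthened its time. But this is a rinsed bilayer in plain buffer, so no such pool exists. YFP flicker is the sensible reading of the shoulder. I will use the usual fit, G(τ) = [1 − T + T·exp(−τ/τT)]/[N·(1 + τ/τD)] + G∞, inspect the residuals, and report D = w₀²/(4τD), using the calibrated radius w₀.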